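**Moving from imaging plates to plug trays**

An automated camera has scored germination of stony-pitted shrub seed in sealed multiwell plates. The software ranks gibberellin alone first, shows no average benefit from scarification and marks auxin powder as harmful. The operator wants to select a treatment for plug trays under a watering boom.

Accepting the top score could discard the very steps the trays need. Sealed wells retain hormone, whereas watering may flush it away before it enters an unscarified pit, so the ranking can reverse. That mechanism is unconfirmed, but you can check the ranking directly. Under the boom, sow about 70 seeds each with no treatment, each single treatment, scarification plus gibberellin, and the complete combination, however badly it scored. Wait at least two months, then choose by live seedlings per seed sown. Remove no step before then.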